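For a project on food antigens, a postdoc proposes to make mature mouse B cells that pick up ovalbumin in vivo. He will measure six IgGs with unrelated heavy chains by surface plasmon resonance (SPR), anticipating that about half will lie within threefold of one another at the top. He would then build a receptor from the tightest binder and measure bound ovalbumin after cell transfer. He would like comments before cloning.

The step I would change is committing to one clone on a small SPR lead. An anti-insulin IgG that looks about twofold weaker than its rival can keep antigen roughly ten times longer as a cell-surface IgM. That is known for one pair sharing the VH125 heavy chain, binding human insulin on immature B cells, and it could stem from either the receptor format or the way the assays are run. Ovalbumin, other heavy chains and mature cells may behave differently, but he has good reason to check.

He should use SPR to drop only the clones more than severalfold behind. The remainder, plus a nonbinding control, should be expressed as membrane immunoglobulin in the cells he means to use. Every comparison needs a gate on matched receptor levels, set with a Fab so that staining does not crosslink the receptors.

To estimate occupancy, he should titrate singly biotinylated ovalbumin to saturation on ice and calculate (signal − background)/(saturating signal − background). A second titration with unlabeled ovalbumin guards against effects of the label. It requires brief washes of identical length and a detection antibody that does not compete with the candidates.

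To measure retention, he should load labeled ovalbumin, add an excess of unlabeled protein and fit the time course to signal = background + amplitude × exp(−koff × t). Dividing 0.693 by koff gives the half-life.

Cold binding alone should not underpin a prediction about mice. He should confirm the order at 37 °C with the ovalbumin the animals will receive, near the concentration he expects the cells to meet. He can then measure capture using marked cells in the intended MHC-matched host strain.

I would approve the project with this amendment: clone all the close contenders, and advance the best performer on cells as the most promising choice.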